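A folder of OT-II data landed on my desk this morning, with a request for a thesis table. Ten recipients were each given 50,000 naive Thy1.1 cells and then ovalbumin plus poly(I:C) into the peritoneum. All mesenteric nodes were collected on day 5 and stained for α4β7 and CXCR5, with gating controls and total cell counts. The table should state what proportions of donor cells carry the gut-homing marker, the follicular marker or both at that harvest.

First I must match the harvest day to the claim, because that decides whether I can take these percentages at face value. On day 3, a transfer of 50,000 or 200,000 OT-II cells yields a higher α4β7+ fraction in mesenteric nodes than a transfer of 5,000, despite the intuition that competing cells should express less. An early claim would need a 5,000-cell group and a high-minus-low difference.

Here both the samples and the question belong to day 5, when the fractions are similar across those doses. The receptor, antigen, adjuvant and route are the ones for which that holds. CXCR5+ and double-positive frequencies show no detectable dependence on dose either. I will therefore do the standard tabulation, without a correction or another cohort.

1. I will select live singlets, then CD4+ Thy1.1+ cells, and confirm that each mouse contributes enough donor events for a stable percentage.

2. I will draw α4β7 and CXCR5 quadrants from the gating controls and hold them fixed across the ten animals.

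3. For each mouse, I will divide each quadrant's events by total donor events and multiply by 100. The overall frequency of either marker is its single-positive quadrant plus the double-positive quadrant.

4. I will obtain absolute numbers by multiplying each subset's fraction of all live cells by the live cell count for that node preparation. This lets readers see the size of the response alongside its composition.

5. I will summarize each column with a mean and confidence interval across mice, since the animal is the unit of replication.

6. In the caption, I will state the transfer size, immunization, tissue and day, so the values are read as a description of day 5 nodes.

The files already contain everything this request needs, and I can start gating now.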